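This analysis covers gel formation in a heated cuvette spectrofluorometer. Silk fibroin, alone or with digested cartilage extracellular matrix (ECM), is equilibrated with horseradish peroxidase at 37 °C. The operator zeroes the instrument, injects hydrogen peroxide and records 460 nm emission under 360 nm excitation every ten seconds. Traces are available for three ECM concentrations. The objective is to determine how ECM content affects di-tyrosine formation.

Standard practice treats everything above the instrument's zero as product, which fails if the reaction also removes background. ECM exposed to both peroxidase and peroxide can dim for approximately ten minutes, increasingly so as peroxide rises. A reference cuvette without peroxide would miss this too.

We will therefore record fully dosed ECM-only cuvettes for every batch and concentration, retaining negative readings. Cuvettes without enzyme will measure drift. If injection appreciably dilutes the sample, the first subsequent reading will serve as F(0).

The minimum of the replicate mean will define tmin. ECM curves will be expressed as E(t) = F(t) − F(tmin) from that time onward, with D = F(0) − F(tmin) tabulated separately. Silk and blend curves will be expressed as F(t) − F(0).

Each blend will be compared with the silk curve plus E(t), without presuming additivity. Because the loss within blends is unknown, conclusions that change when D is added to the plateau will be reported as unresolved.

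Support for this behavior is limited to one ECM source. If our cuvettes show no dip, conventional zeroing will be retained.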